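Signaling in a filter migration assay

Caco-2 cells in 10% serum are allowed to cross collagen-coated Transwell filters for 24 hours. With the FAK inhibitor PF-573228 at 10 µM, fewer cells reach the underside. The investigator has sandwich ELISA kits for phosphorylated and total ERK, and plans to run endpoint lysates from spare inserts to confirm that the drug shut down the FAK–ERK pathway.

A quick reading of this ELISA could condemn a working drug. In Caco-2 cells, PF-573228 can lift phospho-ERK above baseline within an hour and to roughly double by the next day, even as FAK phosphorylation and migration decline. Predictions must therefore include overshoot, alongside a fall or a response buffered by serum and feedback.

Harvest inserts at one hour and at 24 hours, each with its own vehicle control. Add assays for FAK-pY397 and total FAK, because pY397 is the proper test of inhibition. For each kinase, divide the treated phospho/total ratio by the vehicle ratio, and apply a two-sided test. If the direction changes between harvests, sample the hours in between.

Findings vary among laboratories, and in some cells FAK inhibitors lower phospho-ERK or leave it alone. The two harvests establish which response occurs on your filters. Should ERK overshoot, run a dose series and an unrelated inhibitor or FAK knockdown. Lost negative feedback is an untested explanation, and 10 µM may affect other targets.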